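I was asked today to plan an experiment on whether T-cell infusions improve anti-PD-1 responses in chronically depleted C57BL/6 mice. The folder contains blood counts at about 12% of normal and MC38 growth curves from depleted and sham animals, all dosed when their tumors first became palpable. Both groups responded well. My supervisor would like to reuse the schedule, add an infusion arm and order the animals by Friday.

Before I can test a rescue, I need a deficit to rescue. The residual T cells can apparently handle a newly palpable MC38 tumor, so on this schedule even a useful infusion could look worthless.

My first order should therefore cover a size pilot: both hosts, anti-PD-1 or isotype, and several starting volumes including 100–200 mm³. Bigger tumors respond in some laboratories and resist in others, and I don't know which ours will do. If antibody alone separates the hosts, I will build on that. Otherwise, my fallback is this:

1. I will give 200 µg anti-Thy1.2 intraperitoneally, thymectomize a week later, and confirm counts below 20% of normal after six weeks of recovery, with shams prepared alongside.
2. I will implant 100,000 MC38 cells under the thigh skin so that the body can be shielded.
3. At 100–150 mm³, calculated as length × width²/2, I will randomize each host to anti-PD-1 or isotype. That is day 0, when every mouse gets 12 Gy locally and 4 mg/kg cisplatin intraperitoneally.
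4. Antibody follows on days 2, 5 and 8, at 10 mg/kg intraperitoneally.
5. I will measure three times a week until our approved humane endpoint, then test host × treatment × time in a mixed model of log volume.
6. In separate mice on days 6, 9 and 12, I will count PD-1-positive and PD-1-negative tumor CD8 cells, plus absolute CD44-positive, PD-1-positive CD8 numbers in draining nodes. Totals and percentages can look deceptively normal.

Chemoradiotherapy probably releases antigen and makes T-cell expansion limiting, so I expect only shams to gain from blockade. The evidence is slim, so I must first see temporary slowing from chemoradiotherapy and a clear added antibody benefit in our shams. Equal host responses would send me to a harder setting.

The infusion arm waits until I have a gap. I will report all settings and, if I use the fallback, limit any rescue claim to blockade after chemoradiotherapy.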